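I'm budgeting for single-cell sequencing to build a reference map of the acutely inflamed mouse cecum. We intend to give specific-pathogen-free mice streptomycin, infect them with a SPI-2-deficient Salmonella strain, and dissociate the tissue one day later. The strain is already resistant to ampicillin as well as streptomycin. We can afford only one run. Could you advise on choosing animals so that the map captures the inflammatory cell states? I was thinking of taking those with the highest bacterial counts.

Even your most heavily colonized mice could have very little colitis after streptomycin, and the map would then miss the states you want. For SPI-2 mutants, ampicillin gives about a hundred times more day-one fecal lipocalin-2, a marker of inflammation. That advantage depends on the gut microbiota, and I strongly suspect that greater early expression of the invasion genes plays a part.

Switch to 20 mg ampicillin by oral gavage, 24 hours before infection. Measure lipocalin-2 before infection and on day one, and sequence colonized animals whose levels have risen well beyond 200 ng/g.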